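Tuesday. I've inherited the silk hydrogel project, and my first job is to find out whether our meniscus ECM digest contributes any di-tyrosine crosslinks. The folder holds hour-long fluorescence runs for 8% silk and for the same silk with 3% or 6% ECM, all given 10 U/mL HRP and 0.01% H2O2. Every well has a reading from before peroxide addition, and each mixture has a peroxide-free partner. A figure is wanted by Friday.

My instinct is to subtract the partners, but that assumes the background behaves the same with and without the reaction. ECM can dim for about ten minutes once both reagents are present, and extra peroxide makes it dimmer still. Nothing in this folder measures that loss.

So I need another plate, this time including 3% and 6% ECM alone with both reagents, plus enzyme-free ECM for drift. I'll read every two minutes, since I can't assume the timing holds for our digest.

Zeroing ECM at the start could give me negative "crosslinking." I'll instead find the bottom of each averaged trace, tmin, and use F(t) − F(tmin) from there on. I'll tabulate D = F(0) − F(tmin) and mark the earlier interval as unresolved.

Silk and blends get F(t) − F(0). Friday's figure will show each blend beside the sum of its silk and ECM curves. An excess could mean silk–ECM crosslinks or silk softening the dip, and I can't separate those optically. If adding D to a plateau changes my answer, I'll call it undecided. I'll check gelation separately too.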